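When a model's structure is settled in advance, its adjustable values must make up for anything that structure lacks.

In spatial memory, people misplace dots toward favoured regions of an image. A fit with too few attracting points collapses neighbouring regions together and puts them in the wrong places. Relaying responses from person to person reveals the fuller map.

In pollutant uptake, plastic often absorbs a rapid first portion before slowly approaching equilibrium. One exponential starting from zero covers both stages by exaggerating its rate constant, sometimes enough to reverse the ranking of two materials.

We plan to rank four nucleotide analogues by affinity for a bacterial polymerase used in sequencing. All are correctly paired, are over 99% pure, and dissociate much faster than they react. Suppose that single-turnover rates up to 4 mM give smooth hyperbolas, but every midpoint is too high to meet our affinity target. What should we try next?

Here too, the number of processes was chosen before the data, so the estimate may include one that was never counted.

| Part | Memory | Plastic | Polymerase |
|---|---|---|---|
| Imposed | Number of points | One phase | One binding event |
| Omitted | Further regions | Burst | Possibly a second, activating nucleotide |
| Distorted | Locations | Rate constant | Midpoint |

Activation at high concentrations could push the midpoints up and make us discard good binders. Unlike the plastic curve, ours may contain no separate feature to refit, so we need another kind of measurement.

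Slow chemistry and hyperbolic rates can coexist with a midpoint roughly four to thirteen times the net Kd. That comes from one mismatch-extension system, making it something to check with analogues. Confirm that each gives a signal with a fingers-domain reporter, then titrate on a dideoxy primer from far below its midpoint. Add normal-primer stopped-flow data at constant free magnesium, fit globally with the product time courses, and rank by net Kd.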